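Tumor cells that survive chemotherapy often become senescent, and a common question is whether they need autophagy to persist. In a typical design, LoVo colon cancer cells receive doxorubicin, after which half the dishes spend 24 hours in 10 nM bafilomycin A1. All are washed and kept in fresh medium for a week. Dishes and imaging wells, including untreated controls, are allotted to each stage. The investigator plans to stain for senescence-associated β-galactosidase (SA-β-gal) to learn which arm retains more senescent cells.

SA-β-gal staining depends on a working lysosomal enzyme. A day of bafilomycin can nearly abolish it even a week after washout, while cells remain large and rich in p21. Any definition requiring the stain can therefore show false clearance, so leave it out.

Sample before the inhibitor, at washout and at the endpoint. Count the cells, fix in 70% ethanol, and stain with propidium iodide and RNase. Acquire at least 10,000 events on a logarithmic DNA scale, excluding doublets but retaining giant cells. Locate 2C using untreated cells and keep the gates identical. Report the fraction above 4C and that fraction times the cell count, since delayed diploid regrowth can inflate the fraction.

Ploidy misses arrest at 2C or 4C, so also image for cells that are enlarged, p21-positive and unlabeled after 24 hours of EdU. Use the untreated 95th percentiles as size and p21 cutoffs.

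The evidence comes mainly from one cell line at one dose. Check that your score broadly matches SA-β-gal after doxorubicin alone, and follow regrowth before calling the arrest permanent.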